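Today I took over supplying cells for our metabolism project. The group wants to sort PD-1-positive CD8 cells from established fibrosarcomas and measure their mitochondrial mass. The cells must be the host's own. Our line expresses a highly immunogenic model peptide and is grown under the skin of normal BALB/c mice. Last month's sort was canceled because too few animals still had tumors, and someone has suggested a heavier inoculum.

A heavier inoculum would meet the same early CD8 response, which is my main suspect. Removing the very cells I want to sort feels backward, but their absence is temporary. The surviving tumor keeps providing antigen, and after roughly three weeks it should hold many host CD8 cells with exhaustion markers.

I will pair 2.5 million subcutaneous cells with one 200 µg intraperitoneal injection of depleting anti-CD8 that same day, which may get every graft established. Bleeds after a few days and then weekly, stained with a noncompeting clone, will show loss and return. I will sort only after recovery, and check interferon gamma after peptide stimulation before calling anything dysfunctional.

The approach rests on a pancreatic model, so my fibrosarcoma needs a pilot comparing take, growth and cell yield with isotype controls.

Anyone borrowing these mice for immunotherapy should treat undepleted animals alongside them and stain both groups for CD103. Cures from radiation plus anti-CTLA4 can be lost when the implantation response is interrupted, though starting three weeks after anti-CD8 is an untested case.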